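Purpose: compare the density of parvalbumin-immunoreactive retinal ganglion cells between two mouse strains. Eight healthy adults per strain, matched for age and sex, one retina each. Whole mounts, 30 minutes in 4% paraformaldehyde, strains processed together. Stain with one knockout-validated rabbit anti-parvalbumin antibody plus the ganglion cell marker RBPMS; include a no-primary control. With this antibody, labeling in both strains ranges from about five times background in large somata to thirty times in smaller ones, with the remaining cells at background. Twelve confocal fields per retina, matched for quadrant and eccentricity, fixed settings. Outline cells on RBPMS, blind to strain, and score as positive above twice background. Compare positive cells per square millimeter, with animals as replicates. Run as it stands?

The quantity sought is the number of parvalbumin-immunoreactive ganglion cells per square millimeter, so a false strain difference could arise if equivalent cells were detected, identified or sampled differently in the two strains.

Detection depends on the fixed threshold. If one strain stained more weakly, its dim cells could drop below the cutoff and appear to be missing. Here, however, the weakest labeled cells are about five times background in both strains, the remainder are at background, and the cutoff of twice background lies in the gap. A dim cell would need to lose about 60% of its measured intensity to be missed. Large somata are dimmer than small ones, but both clear the threshold, so a different mixture of sizes would not alter detection. Identical fixation and joint processing further limit technical variation.

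Identity is the next consideration. Some amacrine cells contain parvalbumin, and displaced amacrine cells lie in the ganglion cell layer, but outlining on RBPMS excludes them. It also prevents parvalbumin brightness from influencing which cells are outlined. Knockout validation addresses antibody specificity, and the no-primary control addresses autofluorescence and nonspecific secondary binding. Substantial crossover from the RBPMS stain would make all ganglion cells appear labeled, which is inconsistent with the remaining cells sitting at background.

Sampling matters because ganglion cell density varies severalfold across the retina. Matching quadrant and eccentricity controls that gradient, while blinding controls scoring bias. The strains could differ in retinal area or overall ganglion cell number, but a resulting difference in density would still be a real difference in the stated quantity.

Finally, using animals as replicates avoids treating the twelve fields as independent. Eight per strain gives about 80% power for a difference of 1.5 between-animal standard deviations, and the confidence interval will show what smaller differences remain possible.

The design measures the intended density on equal terms in both strains and should be run as it stands.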